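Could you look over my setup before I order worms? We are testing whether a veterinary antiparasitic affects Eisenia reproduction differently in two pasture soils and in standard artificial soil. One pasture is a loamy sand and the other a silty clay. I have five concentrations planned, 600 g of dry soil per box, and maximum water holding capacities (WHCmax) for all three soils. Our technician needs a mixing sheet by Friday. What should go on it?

The natural first move is to wet everything to the guideline's 40–60% of WHCmax. That works for artificial soil, but your silty clay could hold its water at something like −1,600 hPa even at 60%. Drought could then suppress breeding and confound your comparison. Base the sheet on equal suction, which may take 65–80% of WHCmax in the pasture soils, even the sandy one.

Start by packing sieved triplicates of each soil as you will pack the boxes, and record dry bulk density. Saturate them, then use a suction table and pressure plate to obtain equilibrium water contents at several points from pF 0 to 2.5 or beyond. The pF is log10 of suction in hPa.

Next, make a least-squares fit of θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), where θ is volumetric water content, h is suction, θr and θs are residual and saturated contents, and α and n are shape parameters. If aggregates spoil the fit, use two weighted curves summed together.

Find the artificial soil's pF at 55% of WHCmax, expecting around 1.6 (−40 hPa), and read every soil's θ at that value. Convert with w = θ × water density/dry bulk density. Your sheet should list 600 g × (w − current gravimetric content) of water per box, counting the dosing solution. If curves are unavailable by Friday, start the sand near 70% and the clay near 75%, then adjust by tensiometer.

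Have your technician dose barely moist soil and top up each box afterward, because wet mixing causes compaction. Two days later, check moisture and preferably suction in wormless spares. Hold water content within 10% of target.

Finally, compare control juvenile counts, since experience with this target is limited to few soils. Matching suction will not remove real differences in toxicity.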